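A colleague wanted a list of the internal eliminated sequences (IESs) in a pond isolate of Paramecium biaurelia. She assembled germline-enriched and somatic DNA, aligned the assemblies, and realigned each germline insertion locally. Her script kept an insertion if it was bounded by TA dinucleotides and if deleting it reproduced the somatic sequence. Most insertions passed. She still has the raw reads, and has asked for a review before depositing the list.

Requiring one clean TA-bounded deletion is the standard filter, but it assumes that each gap holds one element. When only a few retained bases separate two IESs, the aligner merges them. Cutting at the outermost TAs then removes that spacer and a retained TA too, so both IESs are usually discarded.

Before depositing, she should recover the rejects and find somatic positions where germline read alignments end in excess. At each position missing from her list, she should take the rejected insertion or reassemble locally. She should look for two nearby TAs at the somatic junction, even one base apart, and seek those TAs with the same spacer inside the germline segment.

A split counts as two IESs if both parts are TA-bounded, each reaches about 26 bp counting one TA, their lengths total the net insertion, and removing both restores the somatic sequence exactly. Chance matches are common and this procedure is unbenchmarked, so she should require reads across the spacer and outer junctions, and sequence some sites from fresh DNA.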